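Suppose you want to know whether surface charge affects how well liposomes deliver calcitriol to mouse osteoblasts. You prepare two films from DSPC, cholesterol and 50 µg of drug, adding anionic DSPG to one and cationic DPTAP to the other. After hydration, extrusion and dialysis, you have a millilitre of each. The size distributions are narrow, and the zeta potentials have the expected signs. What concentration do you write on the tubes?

Many of you will say 120 micromolar, since a greasy drug ought to stay in a membrane. You would be about fiftyfold too high. With DSPC and cholesterol, roughly two percent of the calcitriol survives processing, whichever charge you choose. Multiply 2.4 by the micrograms added and the fraction retained, then divide by the millilitres. You get just 2.4 micromolar.

What matters is the main phospholipid. Use unsaturated DOPC and you can expect about sixty percent, or around seventy micromolar. Tightly packed saturated chains probably exclude the drug, although that explanation is untested. And would your sizing instrument warn you? No, because diameter and zeta potential barely differ between the two.

So make both formulations with DOPC, unless rigidity is essential. These percentages rest on limited evidence, so run samples from before extrusion and after dialysis on a reversed-phase column. Divide the final drug concentration by the initial one, allowing for volume changes, and do likewise for lipid to detect lost vesicles. Then write the measured concentration on each tube.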